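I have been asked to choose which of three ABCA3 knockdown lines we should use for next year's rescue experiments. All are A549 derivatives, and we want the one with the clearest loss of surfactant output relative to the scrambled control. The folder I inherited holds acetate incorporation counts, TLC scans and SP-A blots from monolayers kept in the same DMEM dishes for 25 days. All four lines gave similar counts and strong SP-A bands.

Before choosing, I need a control that secretes well enough for a loss to show. A 25-day dish is unlikely to provide one. Secretion per unit protein peaks at about a week, and phosphatidylglycerol synthesis dwindles to almost nothing by day 25. Even with feeding, I should expect around a third of such old cells to be dead or dying, probably from crowding. The blots don't reassure me, since SP-A rebounds in cultures that secrete poorly. Stalled growth and stored lipid wouldn't reassure me either.

So I will repeat the measurement on young cultures.

First, I'll seed about 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum and feed every two to four days. Moving to Ham's F-12 would not preserve phosphatidylglycerol synthesis.

On day 5, I'll change to serum-free medium with 0.5 µCi/mL carbon-14 acetate, then collect medium and cells on day 7. If the rescue work will hinge on phosphatidylglycerol, I'll label another set from day 2 to day 4.

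Next, I'll extract and count the medium lipids and run the cellular lipids on TLC. Secretion equals lipid counts per mL times medium volume, divided by cell protein. I'll confirm the ranking per cell, and read total incorporation beside the percentages, because phosphatidylcholine can take a larger share of a shrinking total.

Each line also gets an unlabelled well for annexin V and propidium iodide. Membrane shed by a sickly line could hide its secretion defect.

The exact peak rests on thin evidence, and these lines may reach different densities, so I'll compare days 4, 7 and 10. Denser dishes will probably fade sooner. Then I can pick the line with the clearest deficit and good viability, remembering that a 48-hour label reports turnover rather than an instantaneous rate.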